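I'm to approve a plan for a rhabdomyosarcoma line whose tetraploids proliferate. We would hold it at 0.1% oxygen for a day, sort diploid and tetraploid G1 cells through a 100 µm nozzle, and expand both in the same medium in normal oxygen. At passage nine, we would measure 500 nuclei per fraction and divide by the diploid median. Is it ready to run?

I pause at the denominator, which has been through the treatment too. Cells can retain the influence of an old environment long after being purified and moved. Marrow from a knockout mouse can make extra bone-resorbing cells in standard medium even when deleting the same genes in culture does nothing detectable, possibly because the animal primed the precursors.

Our former environment is the hypoxia chamber. In one Ewing sarcoma line, diploids sorted after this exposure acquire tetraploid-sized nuclei within six to ten passages, perhaps from failed divisions, while unexposed diploids stay put. I can only suspect that here, but it would pull our ratio towards one and make us underestimate the enlargement.

So the plan needs amending, since a sort can't remove a cell's history. I'll add both fractions from never-hypoxic cultures and normalize to those diploids at matching passage. We'll measure all four fractions and the parental line after sorting and at passages three, six and nine, checking DNA content at the start and finish.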